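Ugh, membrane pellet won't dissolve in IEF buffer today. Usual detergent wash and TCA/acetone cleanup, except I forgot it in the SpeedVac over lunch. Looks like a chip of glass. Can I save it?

Probably, yes. Overdried TCA pellets rehydrate very slowly, but the protein is usually intact.

Cover the chip with 100 to 200 µL of fresh IEF buffer, ideally 7 M urea, 2 M thiourea, 4% CHAPS and 50 mM DTT. If it's already in buffer, keep that liquid. Let it swell for 30 minutes, crush it with a micropestle, then shake for one to two hours at room temperature, or overnight if necessary. Short bursts in a sonicating bath help, but stay below 30°C, since warm urea carbamylates proteins and shifts spots. If bromophenol blue turns yellow, there is also residual TCA, so add 1 M Tris base a microlitre at a time until it turns blue.

Spin at about 16,000 g for ten minutes and check the supernatant with a compatible protein assay or a quick gel against a good prep.

If a chip remains, rinse off the urea and grind it in 20 µL of 2% SDS, warming to 50°C. Cool and dilute at least tenfold into IEF buffer, or use it for a 1D gel. Recovery may be uneven, so remake the sample if it's for a quantitative comparison.

Next time, air-dry for under five minutes and add buffer while the pellet is still matte and slightly damp.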